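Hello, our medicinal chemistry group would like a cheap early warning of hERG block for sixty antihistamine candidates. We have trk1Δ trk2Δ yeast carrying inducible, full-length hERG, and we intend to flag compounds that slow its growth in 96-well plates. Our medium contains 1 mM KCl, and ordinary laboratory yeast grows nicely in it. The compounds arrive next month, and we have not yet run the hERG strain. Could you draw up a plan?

Growth in these wells reflects the host's residual potassium uptake plus whatever the channel adds. hERG adds little, probably because yeast's strongly negative voltage keeps it mostly closed. At 1 mM, expect no growth for a blocker to inhibit. Your ordinary yeast cannot validate that medium, because its transporters scavenge even trace potassium.

1. Prepare your inducing medium, buffered to pH 6.0 without potassium and containing the screening solvent, at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl.
2. Wash hERG and empty-vector precultures from 100 mM KCl thoroughly. Follow them from OD 0.05 for four to five days at room temperature.
3. Fit ln(blank-corrected OD) against time and subtract the vector's slope from hERG's. Screen where this difference is reproducibly greatest and the vector barely grows. Plan on 7.5 mM, within a likely window of 5–10 mM.
4. Run each compound at 100 mM as well, to expose general toxicity.

Labs have had mixed success with hERG rescue, so establish it first, then check that a known blocker suppresses it.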